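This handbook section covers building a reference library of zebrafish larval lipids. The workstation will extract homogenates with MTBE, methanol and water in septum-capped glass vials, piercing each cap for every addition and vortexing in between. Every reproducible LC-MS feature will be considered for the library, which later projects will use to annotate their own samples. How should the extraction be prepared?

1. Cap the vials with unbacked PTFE discs. The usual PTFE/silicone septa shed intense polysiloxanes under this treatment, and reproducibility alone will not keep those out of a library. Discs lower the peaks more than 100-fold, whereas PTFE/red rubber gives only about tenfold.
2. Install a conical side-port needle (point style 5). Blunt needles occasionally core discs, causing clogs or debris. The needle evidence is qualitative, but this style works consistently.
3. Add labeled internal standards first and keep waiting vials at 4°C, because discs stay open once pierced.
4. Weigh a pierced solvent vial before and after the longest wait, since ratios to standards can conceal evaporation. If the loss matters, try a shorter wait first.
5. Process blanks with both closures through all punctures and mixing, because the remedy is established on just one robot. Compare the series spaced by 74.019 Da.
6. Decide before collecting library data. Adopt discs if they lower the series sharply, retain the existing closure if both blanks are low, and investigate solvents, other vials and the LC system if both are high.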